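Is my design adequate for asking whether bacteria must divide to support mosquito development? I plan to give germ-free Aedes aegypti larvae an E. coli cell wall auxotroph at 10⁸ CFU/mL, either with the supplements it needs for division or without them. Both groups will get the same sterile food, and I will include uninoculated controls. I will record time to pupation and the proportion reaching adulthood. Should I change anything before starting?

Your design is suitable. A dose that high causes trouble when you want to show that a metabolic pathway is unnecessary. E. coli fatty acid degradation mutants, for example, match their parent at 10⁸ CFU/mL but produce fewer adults from about 10³ CFU/mL.

You are blocking division, however, and that defect shows through a heavy inoculum. Bacteria that cannot divide give fewer adults and slower development even at 10⁸ CFU/mL, so you do not need a lower dose to see it. Go ahead with the supplemented and unsupplemented groups as planned.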